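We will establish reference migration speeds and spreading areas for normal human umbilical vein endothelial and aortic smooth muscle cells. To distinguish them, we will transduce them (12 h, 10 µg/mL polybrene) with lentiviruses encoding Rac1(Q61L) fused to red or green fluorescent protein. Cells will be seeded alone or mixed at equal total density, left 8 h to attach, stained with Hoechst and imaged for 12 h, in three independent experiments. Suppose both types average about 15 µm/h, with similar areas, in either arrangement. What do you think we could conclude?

Rac1 drives lamellipodial protrusion, and the Q61L mutation blocks GTP hydrolysis, locking it on. Cells expressing it typically spread into flat, round shapes, lose front-to-rear polarity and migrate abnormally. Lentiviral delivery of a fluorescent protein alone usually changes little, but this cargo directly alters both of your readouts and could push the two cell types towards the same behaviour.

You could conclude only that cells expressing active Rac1 move at about 15 µm/h and spread similarly, alone or mixed. These are not normal reference values, and the mutant could mask responses to co-culture. Repeat with fluorescent proteins alone, checking speed and area against untransduced cells.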